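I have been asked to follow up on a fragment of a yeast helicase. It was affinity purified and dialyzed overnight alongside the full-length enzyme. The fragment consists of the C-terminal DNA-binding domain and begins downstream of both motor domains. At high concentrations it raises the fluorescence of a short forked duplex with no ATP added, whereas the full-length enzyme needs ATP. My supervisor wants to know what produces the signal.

A shortened helicase that keeps its RecA-like core can apparently hold enough nucleotide through overnight dialysis to unwind DNA. This fragment lacks both motor domains, however, so it has no ATPase site to retain or use that fuel. Passive melting and a nuclease are the right first suspects.

I will run the products on a denaturing gel to look for cleavage, then titrate the fragment against single-stranded DNA and against the fork. If the strands remain intact and opening tracks single-strand binding, I will interpret the signal as passive melting.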